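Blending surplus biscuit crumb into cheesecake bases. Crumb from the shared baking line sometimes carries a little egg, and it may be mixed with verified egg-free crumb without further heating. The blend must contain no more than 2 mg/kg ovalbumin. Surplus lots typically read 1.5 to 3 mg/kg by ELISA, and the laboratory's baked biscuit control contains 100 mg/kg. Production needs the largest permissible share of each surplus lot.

1. Do not correct these lots with the 100 mg/kg control. Trace recovery after baking can be about half the high-level value despite good precision, which would double the share you allow. Evidence for this is limited, so measure it in our biscuit.
2. Bake a blank and references at 1, 2, 4 and 10 mg/kg, using diluted egg premix for even distribution. Divide ovalbumin added by finished mass to allow for baking loss.
3. Extract each repeatedly alongside the lots, so that all share the same conditions.
4. Convert reading y as c = c1 + (y − y1)(c2 − c1)/(y2 − y1), using the bracketing reference readings y1 and y2 and their true contents c1 and c2. Add references if a lot falls outside them, because recovery there is unknown.
5. Add the measurement uncertainty U, and cap the surplus fraction at 2/(c + U), since mixing dilutes true content.
6. Release the blend only if it reads below an independently prepared 2 mg/kg reference by more than the uncertainty. This checks both calibration and blending.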